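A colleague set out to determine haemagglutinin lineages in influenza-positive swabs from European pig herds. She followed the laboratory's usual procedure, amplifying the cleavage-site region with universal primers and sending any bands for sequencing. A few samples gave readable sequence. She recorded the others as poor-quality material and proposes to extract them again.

Replace the universal pair with a pool containing one pair per circulating swine lineage. Primers validated mostly against avian influenza can miss even strongly positive pig swabs, and re-extraction cannot repair mismatches.

Use recent regional alignments of H3 and of avian-like, human-like and pandemic H1. Target 180–230 bases across the cleavage site, keeping degeneracy low and 3′ matches close. Amplify with 0.2 µM of each primer, then sequence. Most swabs under Cq 30 should work, though the evidence is sparse. Check by amplifying another segment from strong failures, where success points to primer fit.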